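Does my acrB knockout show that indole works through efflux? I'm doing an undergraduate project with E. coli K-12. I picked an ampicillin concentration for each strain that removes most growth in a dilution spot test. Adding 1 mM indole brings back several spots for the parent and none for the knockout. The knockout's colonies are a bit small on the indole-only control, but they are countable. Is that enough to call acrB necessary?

Those small colonies on indole alone suggest that 1 mM is already burdening your knockout. Mutations can shift the protective concentration, and a lower dose might work perfectly well. Indole may both trigger defences and stress cells, with the deletion tipping the balance, although that explanation is unproven. The evidence for shifts is also qualitative and chiefly from Pseudomonas, so check it in K-12.

Pour ten plates per strain, covering 0, 0.1, 0.25, 0.5 and 1 mM indole with and without your chosen ampicillin dose. Give each indole level its own box so that vapour cannot protect the others. After 24 hours, work out survival as the count with ampicillin divided by the count without it at the same indole level. Plot that relative to survival at zero indole, marking doses that impair growth by themselves. If nothing helps, try 0.05 mM and nearby ampicillin doses.

If any dose protects repeatably, acrB is not strictly necessary. If no tolerated dose does, and putting acrB back restores protection, you can argue that it is required over that range.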